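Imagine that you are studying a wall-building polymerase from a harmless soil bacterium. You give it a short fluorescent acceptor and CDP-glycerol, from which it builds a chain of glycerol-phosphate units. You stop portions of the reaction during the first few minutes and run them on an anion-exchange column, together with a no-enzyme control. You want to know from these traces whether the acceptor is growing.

Rejecting these traces just because the chains are short would waste a sound measurement. Short products can hide when an enzyme alternates galactose, which brings elution forward, with glycerol-phosphate, which holds it back. Five or more repeats may then barely move the peak, and you need a high-percentage polyacrylamide gel. But look at what our enzyme adds. Every unit is charged, and no neutral sugar offsets it, so products elute progressively later. Go ahead and overlay the traces on the control, and read successive later peaks as chain growth.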